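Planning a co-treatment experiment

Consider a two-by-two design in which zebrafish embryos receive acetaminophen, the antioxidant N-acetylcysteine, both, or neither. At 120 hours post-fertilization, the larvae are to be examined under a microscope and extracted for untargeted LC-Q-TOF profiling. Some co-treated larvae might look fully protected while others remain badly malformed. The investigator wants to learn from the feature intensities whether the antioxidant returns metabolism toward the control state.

An intermediate profile from a pool has two readings. Every larva may be partly protected, or some may be fully protected and others not at all. Severely abnormal larvae are metabolically distinct from their exposed siblings, and homogenizing them together removes the means of telling these cases apart. Nor does the extra tissue necessarily buy coverage, for a sensitive instrument can recover about as many quality-filtered features from one larva as from ten.

Experience with coverage varies between laboratories, so test it before filling the four groups. Measure about five individuals and five pools of ten from a single clutch, including blanks, repeated injections and dilutions of each. Judge them on which features pass, on precision, and on the metabolites the question requires.

When individuals perform adequately, expose and score each embryo separately, extract 8–12 survivors per group singly, and label the principal component plot by both treatment and morphology. When they do not, use the smallest pool that restores the needed measurements, keeping protected and malformed larvae in different tubes.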